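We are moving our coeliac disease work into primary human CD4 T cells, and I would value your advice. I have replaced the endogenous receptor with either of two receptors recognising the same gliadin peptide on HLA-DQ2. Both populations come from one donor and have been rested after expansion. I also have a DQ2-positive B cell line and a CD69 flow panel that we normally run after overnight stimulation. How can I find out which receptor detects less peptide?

Plan to measure CD69 after about 4 hours of coculture, across a peptide titration. By the following day, the stronger population may have been sitting at maximum CD69 for hours while the weaker one joined it. A dose that separates them in the afternoon can therefore show nothing by morning, even with an early sensitivity difference of an order of magnitude.

Begin by confirming the timing. The 4-hour recommendation has only a small basis in Jurkat work, and primary cells need their own time course. Sample at 2, 4, 6 and 20 hours, and settle on a point when the better responder is clearly activated but has not levelled off.

Next, verify that surface CD3 is comparable and that tetramer staining relative to CD3 is similar. Check that resting CD69 is low in both populations.

For the main experiment, load the B cells with serial peptide dilutions and combine 50,000 of them with 100,000 T cells per well, in triplicate. Add controls with vehicle-treated B cells and with receptor-knockout T cells. Put each population on plate-bound anti-CD3 as well, for exactly as long as the cocultures, since an overnight control could make sluggish cells appear normal.

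Harvest all wells together and stain for viability, CD3, CD20 and CD69. Analyse live CD20-negative cells, selecting CD3-positive cells in the receptor-bearing samples, and plot both CD69 brightness and percentage positive against dose. The fold difference is the peptide concentration required by the weaker receptor divided by that required by the stronger for an identical response.

Finally, inspect the anti-CD3 wells, because a mismatch there may mean that the populations differ in general signalling capacity. Should the peptide curves overlap, look earlier or assay CD3ζ phosphorylation before treating the receptors as equal.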